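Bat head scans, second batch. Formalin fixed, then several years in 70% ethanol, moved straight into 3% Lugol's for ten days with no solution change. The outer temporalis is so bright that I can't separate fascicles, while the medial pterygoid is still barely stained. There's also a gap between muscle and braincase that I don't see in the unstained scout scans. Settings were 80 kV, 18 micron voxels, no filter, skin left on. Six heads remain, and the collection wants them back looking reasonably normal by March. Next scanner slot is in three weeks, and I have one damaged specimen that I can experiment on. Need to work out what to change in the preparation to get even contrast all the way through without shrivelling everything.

I'd rehydrate the heads and switch to weaker, buffered Lugol's, changed regularly. The gap is most likely shrinkage from the solution acidifying, with the abrupt transfer from ethanol perhaps contributing. Strong iodine overloaded the surface, while the skin and an unrefreshed bath slowed delivery to the centre.

Step through 50% and 25% ethanol into phosphate buffer, a day or two each. Then use about 1 to 1.5% Lugol's, calculated as before, in 0.1 M phosphate buffer near pH 7. Use at least 20 head volumes, rock gently in the dark, and replace it every two or three days. Expect two to four weeks.

Start the damaged specimen now and, with the curator's agreement, two others a few days behind, saving four until the recipe works. Ask for a quick radiograph weekly. A pale centre needs more time, while a growing gap calls for checking pH and diluting further. If penetration stalls, ask about small skin slits. If only the surface is too bright, a day in buffer helps.

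Add about 0.5 mm of aluminium filtration, since beam hardening probably exaggerated the bright rim. Afterwards, destain in 1 to 3% sodium thiosulfate, rinse well and step back to 70% ethanol, allowing three weeks. Clear that with the curator too, because it restores colour without reversing shrinkage or all the chemical changes.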